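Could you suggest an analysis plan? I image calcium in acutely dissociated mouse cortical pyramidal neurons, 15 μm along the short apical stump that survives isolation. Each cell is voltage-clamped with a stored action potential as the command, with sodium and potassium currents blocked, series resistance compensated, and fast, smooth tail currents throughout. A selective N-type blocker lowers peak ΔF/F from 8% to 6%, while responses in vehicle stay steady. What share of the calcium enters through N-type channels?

A hasty verdict of "unresolved" would discard a sound estimate. Subtraction misleads when drugs reshape the spike. In mouse layer-5 proximal apical dendrites, ML218 plus NNC 55-0396 shrinks it, probably exaggerating T-type influx, while N-type block widens it through lost BK potassium channel activation, raising calcium. Findings vary between labs, so check any unclamped preparation with local voltage imaging and a retest under BK block.

Your clamp, however, fixes the waveform. Provided series resistance stayed stable, calculate 1 − drug/control as usual: 1 − 6/8 gives an N-type share of about 25%.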